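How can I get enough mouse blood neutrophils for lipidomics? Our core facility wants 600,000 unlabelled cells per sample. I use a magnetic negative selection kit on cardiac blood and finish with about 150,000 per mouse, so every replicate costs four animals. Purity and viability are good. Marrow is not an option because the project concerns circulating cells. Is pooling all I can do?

Try depleting the donors' platelets before bleeding. Mouse neutrophils often carry bound platelets, and your kit probably discards those aggregates. Slow spins remove only free platelets.

With ethics approval, inject a depleting anti-GPIbα antibody, about 2 µg/g intravenously, several hours to a day beforehand. Confirm that platelets have fallen by over 90%, then isolate normally. Yield may double or triple, with no reported effect on downstream assays. Evidence is thin, so first compare recovery, activation and lipid profiles with those from isotype-treated donors.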